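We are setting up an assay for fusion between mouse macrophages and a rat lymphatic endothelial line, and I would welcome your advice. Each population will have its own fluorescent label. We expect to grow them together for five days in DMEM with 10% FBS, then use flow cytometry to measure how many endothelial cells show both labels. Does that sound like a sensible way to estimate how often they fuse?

The five days in 10% FBS stand out. Mouse macrophages give far fewer double-positive cells in serum than in BSA medium with at least one rat lymphatic line. Attach yours overnight in serum, wash, then allow five days in serum-free, low-glucose DMEM with 1% fatty-acid-free, low-endotoxin BSA.

Include serum wells the first time, and count and image live cells, since endothelial death or debris uptake could also lift the percentage. If double-positive numbers rise, and most of those cells show fully mixed labels around multiple intact nuclei, make the switch your standard.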